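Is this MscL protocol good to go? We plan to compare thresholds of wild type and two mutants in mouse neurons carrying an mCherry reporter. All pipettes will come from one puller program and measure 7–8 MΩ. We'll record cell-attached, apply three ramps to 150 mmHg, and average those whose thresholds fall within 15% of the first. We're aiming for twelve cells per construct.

**Best answer:** Unequal tip size is the usual objection to comparing pressures, but your matched pipettes cover that.

I'd look instead at making the first trial the standard in a specimen that testing can change. If something initially shields a sensor from force, the informative trials come later, and a consistency filter throws them away.

Here the shield is probably the cytoskeleton. Your rule would keep a sensitive mutant's high early thresholds and reject the subsequent drop, so you could wrongly report no effect.

Early suction often gives flickery, partial MscL responses that hardly distinguish variants. The difference shows in full responses, which develop with repetition and are larger, quieter and quick to close on release. This rests on one mutant, so pilot yours with about ten ramps to 150 mmHg, allowing recovery between them. Drop the 15% rule and sort sweeps by shape, blind to construct and pressure. Plot threshold against cycle to see whether the full responses settle, then compare their per-cell means, reporting partial thresholds separately.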